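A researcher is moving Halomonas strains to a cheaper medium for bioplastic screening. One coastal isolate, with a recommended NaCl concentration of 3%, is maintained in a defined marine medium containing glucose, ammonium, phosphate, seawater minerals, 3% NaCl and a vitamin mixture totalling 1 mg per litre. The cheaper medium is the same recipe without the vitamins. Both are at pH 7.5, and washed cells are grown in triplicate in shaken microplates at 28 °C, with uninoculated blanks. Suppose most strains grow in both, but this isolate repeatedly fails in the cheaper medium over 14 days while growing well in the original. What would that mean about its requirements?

The two media differ only in the vitamin mixture, so the natural interpretation is that the isolate needs something in it. To test that reasoning, consider whether omitting the mixture could change anything else enough to prevent growth. Salinity is the first candidate for a Halomonas strain, but both recipes contain the recommended 3% NaCl and the same seawater minerals. Removing 1 mg per litre beside 30 grams of salt has a negligible osmotic effect, and the pH is matched at 7.5.

Next, ask whether the mixture could be serving as food for a strain unable to use glucose or ammonium. One milligram of organic material per litre could support only about that much biomass at most, which would barely register in a microplate. Good growth in the original medium therefore means that the bulk nutrients are being used. The vitamins are acting at trace levels, as cofactors or their precursors would.

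Then consider a false negative caused by handling. Washing can injure salt-dependent cells, and microplates can evaporate over two weeks, but washed cells grow well under the same conditions when vitamins are present. Repeated failure in triplicate argues against a stray well, while growth of most other strains shows that the cheaper medium is generally usable. Fourteen days is also ample for an ordinary adaptation lag. Vitamin carryover would tend to conceal a requirement by permitting some growth, so it cannot explain the failure. Finally, there is no biological conflict in one isolate differing from its relatives, since coastal bacteria can lose a biosynthetic pathway when neighbors supply its product.

The result means, with high confidence, that this isolate requires one or more of the supplied vitamins for growth under these conditions, making it a vitamin auxotroph in this medium. The comparison does not identify which vitamin is needed. The researcher should keep the supplement for this isolate and use the cheaper recipe for the strains that grow without it.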